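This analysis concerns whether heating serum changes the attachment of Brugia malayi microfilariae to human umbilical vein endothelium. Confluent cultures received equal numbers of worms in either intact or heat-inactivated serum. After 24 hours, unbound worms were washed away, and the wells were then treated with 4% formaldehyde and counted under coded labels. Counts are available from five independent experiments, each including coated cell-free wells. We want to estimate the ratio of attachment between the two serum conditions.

We will analyze the counts as an ordinary paired comparison. Formaldehyde would be a concern if worms were added to endothelium that had already been fixed, as in an inert control. That treatment can raise adherence tenfold or more, so questions about cell activity call for unfixed, verifiably inactive cells. Here, all attachment took place on living cells, and free worms were gone before the fixative arrived. No azide arm or correction is needed.

We will average replicate wells within each experiment and calculate d = ln(heated-serum count/intact-serum count). The estimated ratio will be exp(mean(d)). Exponentiating mean(d) ± 2.776 × SD(d)/√5 will give its 95% confidence interval, with four degrees of freedom. An interval wholly below one will indicate that heating reduces attachment, as expected if complement contributes. Cell-free counts will be reported alongside, because damaged worms stick to plastic.

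Findings on prefixed endothelium are mixed across laboratories. Anyone extending this plan to such cells should first compare them with live and azide-treated monolayers.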